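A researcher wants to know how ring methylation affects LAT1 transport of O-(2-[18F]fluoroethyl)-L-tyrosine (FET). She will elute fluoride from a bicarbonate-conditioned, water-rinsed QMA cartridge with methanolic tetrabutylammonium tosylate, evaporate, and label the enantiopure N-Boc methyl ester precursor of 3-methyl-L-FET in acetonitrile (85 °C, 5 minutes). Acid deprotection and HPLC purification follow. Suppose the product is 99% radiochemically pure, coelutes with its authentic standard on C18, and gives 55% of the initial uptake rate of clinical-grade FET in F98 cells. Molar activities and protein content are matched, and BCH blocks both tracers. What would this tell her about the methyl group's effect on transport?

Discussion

To attribute the 45% reduction to methylation, the two tracers must differ only by that group. BCH inhibition supports system L transport for both, and initial rates with matched protein largely exclude differences in cell number or later efflux. Matched molar activity makes competition from carrier an unlikely explanation.

Next consider chemical identity. A methyl ester can survive acid treatment that removes Boc, but the remaining ester would separate from the authentic amino acid on C18. Coelution and 99% radiochemical purity therefore exclude it, along with appreciable free fluoride. They do not establish configuration, because L and D enantiomers coelute on an achiral column.

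Could the enantiopure precursor have racemized? Tetrabutylammonium tosylate is essentially neutral, so the labelling looks mild. However, the cartridge is loaded with bicarbonate, and rinsing with water does not remove ions bound to its exchange sites. Tosylate displaces some of that bicarbonate together with the fluoride. After evaporation, the precursor can therefore meet poorly solvated base in acetonitrile at 85 °C. An N-Boc methyl ester has a removable alpha proton, and even five minutes could cause appreciable racemization. Clinical FET, by contrast, is controlled for enantiomeric purity.

The size of the result makes this important. D-FET is taken up much less readily than L-FET, and the methyl analogue probably behaves similarly. If methylation had no effect and the D form entered at, say, a tenth of the L rate, a racemate would give 0.5 × 100% + 0.5 × 10% = 55%. Pure L product with genuinely slower transport would give the same number, and BCH could block uptake in either case.

The result thus shows that the preparation contains a system L substrate, but does not yet show that methylation impairs transport. Racemization is a credible risk, although its extent cannot be predicted confidently. She should run the product on chiral radio-HPLC under conditions that resolve both enantiomers, and attribute the reduction to the methyl group only for essentially pure L material.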